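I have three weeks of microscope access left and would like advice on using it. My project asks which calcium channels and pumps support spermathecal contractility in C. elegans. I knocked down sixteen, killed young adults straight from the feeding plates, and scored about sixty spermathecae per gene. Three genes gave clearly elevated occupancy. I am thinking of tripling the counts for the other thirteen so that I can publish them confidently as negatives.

The usual way to strengthen a negative is to count more worms, but here that may only give you a more precise normal value for a defective tissue. Knockdowns can show control occupancy after crawling freely and then fail most transits under immobilization. Body wall contractions may be helping embryos out. Spend your three weeks on movies.

1. Confirm that plc-1 RNAi gives nearly complete occupancy beside empty vector. Advance your three hits and anything producing embryo fragments.
2. Queue the thirteen for filming, beginning with paralogs and pathway partners of the hits. Publish any you cannot reach as unresolved.
3. Immobilize live young adults on 5% agarose pads with 0.05 µm polystyrene beads. Controls should almost always complete transit, so repair the mounting first if they do not.
4. Capture one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. DIC should show transit, and GCaMP would add calcium information.
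5. Score each event as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open. Count unfinished transits as failures, since timing successes alone can conceal defects.
6. Time entry from its start to distal neck closure, dwell from neck closure to valve opening, and exit from valve opening to closure behind the embryo. Early opening gives a negative dwell.
7. Set sample size using (1 − p)^n, the chance of seeing no failures in n animals at failure rate p. Five animals miss a 30% defect about 17% of the time. Film at least ten after any abnormality.
8. Compare failures against identically mounted controls with Fisher's exact test, and compare timings. Call a gene negative only when both assays are normal, allowing for incomplete knockdown.

Report both assays. Evidence for missed genes is thin, and mounting sensitivity could also explain them, so describe new hits as defective under immobilization.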